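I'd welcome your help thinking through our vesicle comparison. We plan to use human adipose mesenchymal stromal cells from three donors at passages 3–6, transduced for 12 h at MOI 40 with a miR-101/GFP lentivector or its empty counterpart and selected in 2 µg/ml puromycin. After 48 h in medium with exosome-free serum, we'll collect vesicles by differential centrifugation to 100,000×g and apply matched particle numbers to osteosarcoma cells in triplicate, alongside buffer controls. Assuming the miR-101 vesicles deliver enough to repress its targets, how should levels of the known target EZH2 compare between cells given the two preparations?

If I imagine this giving a misleading answer despite clean controls, the step I would suspect is the 100,000×g spin, because lentiviral particles pellet with vesicles. Leftover vector could transduce the osteosarcoma cells and make them produce their own miR-101, which neither empty-vector vesicles nor buffer would reveal. But enough infectious inoculum would have to survive to transduce a sizeable share of the recipients. The vector does not replicate, it decays at 37°C, and selection involves days of culture and medium changes before the 48 h collection. I think meaningful carryover is unlikely, and checking recipients for persistent GFP expression would be an easy confirmation.

I also wonder whether transduction and puromycin could shift the stromal cells' identity. They might somewhat, but both preparations undergo the same treatment. To overturn the comparison, a change specific to the miR-101 producers would have to generate cargo that raises EZH2 enough to cancel its direct repression, and I see no reason to expect that. Surface markers and differentiation assays would support calling these stromal cell vesicles, but are unlikely to alter the prediction.

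Given your assumption of sufficient delivery, I expect EZH2 to be lower in cells receiving miR-101 vesicles than in those receiving matched numbers of empty-vector vesicles, which should sit near the buffer controls. Because miR-101 binds the EZH2 3′ untranslated region, reducing translation and promoting transcript decay, I would look for a partial fall in protein at roughly 48–72 h, probably with lower mRNA too, comparing preparations within each donor.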